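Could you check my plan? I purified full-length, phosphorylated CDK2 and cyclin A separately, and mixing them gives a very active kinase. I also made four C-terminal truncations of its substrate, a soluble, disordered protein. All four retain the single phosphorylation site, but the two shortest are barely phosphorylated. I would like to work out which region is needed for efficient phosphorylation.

Go ahead with your mixing assay. Mixing can mislead when the enzyme itself is truncated, because a shortened enzyme may need its partner to shield an aggregation-prone surface from the moment it is made. Such constructs have to be co-expressed with the partner before you call them inactive. Your deletions, however, are all in a soluble substrate. Every reaction receives the same intact kinase, which you know is active, so co-expression would settle nothing.

1. Prepare one batch of kinase, adding enough cyclin that more no longer raises the rate.
2. Check the concentration and integrity of each substrate.
3. Measure initial rates at equal kinase concentration over a range of substrate concentrations, including controls without kinase.
4. Calculate kcat/Km for each truncation and divide it by the value for full-length substrate.

The stretch between the shortest good substrate and the longest poor one contributes to efficient phosphorylation, perhaps as a docking site. Narrow it down with smaller deletions or point mutations in the same assay.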